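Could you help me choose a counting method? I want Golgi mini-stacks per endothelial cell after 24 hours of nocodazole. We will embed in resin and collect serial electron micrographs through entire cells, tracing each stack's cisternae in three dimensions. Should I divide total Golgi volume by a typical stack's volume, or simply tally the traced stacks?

The familiar worry is missing stacks outside the section, but your series spans the whole cell.

Tallying objects does raise another question, because any method that blurs neighbours together records several as one. In fluorescence images of these cells, about half the puncta can be pairs, which lowers counts by a third and raises apparent content per stack by half. Reports are mixed, so anyone counting fluorescent spots should check their lengths.

That error requires the partners to be unresolved. You will trace each stack's own cisternae, so two adjacent stacks will already appear as two. Use the direct tally, following each stack through successive sections so that it is entered once. Report the total per cell without any correction factor.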